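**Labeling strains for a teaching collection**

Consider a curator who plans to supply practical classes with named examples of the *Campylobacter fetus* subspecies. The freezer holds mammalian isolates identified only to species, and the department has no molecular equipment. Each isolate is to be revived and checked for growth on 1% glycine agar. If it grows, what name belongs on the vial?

Growth alone does not justify "subsp. *fetus*," because *venerealis*, including biovar intermedius, can also grow at 1%. How often is unknown, and evidence is limited.

First test several genotyped strains of both subspecies, including intermedius, on the department's medium at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Standardize inocula and read duplicates blind. Try growth above 1.1% as the criterion for *fetus*, but let the gap between controls decide, since that rule is unproven. Without a reproducible gap, leave the subspecies undetermined. Mark plate-based names as presumptive, and send unresolved or bovine reproductive isolates away for genotyping.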